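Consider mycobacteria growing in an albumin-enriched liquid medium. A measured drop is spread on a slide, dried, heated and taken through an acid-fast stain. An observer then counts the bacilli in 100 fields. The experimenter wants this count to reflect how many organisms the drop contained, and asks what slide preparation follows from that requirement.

Follow heating with UV-C, for this reason. Expected count = cells deposited × fraction retained × fraction visibly stained × fraction of area examined. With albumin and heat alone, rinsing makes the retained fraction small, so even positive cultures can read zero. UV-C raises that fraction by making the albumin adhesive. Starting from 2.1 J/cm², a 3.5 mW/cm² crosslinker needs 1,000 × 2.1 ÷ 3.5 = 600 seconds. A closed cabinet's germicidal lamp needs at least 4 hours. Because UV can lower the stained fraction, choose the shortest exposure that retains plenty of well-stained cells.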